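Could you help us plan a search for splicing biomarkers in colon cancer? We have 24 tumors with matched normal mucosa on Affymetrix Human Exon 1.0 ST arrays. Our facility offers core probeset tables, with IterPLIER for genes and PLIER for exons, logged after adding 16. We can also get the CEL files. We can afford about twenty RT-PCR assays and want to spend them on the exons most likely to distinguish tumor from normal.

Ask for the CEL files and summarize both genes and exons with RMA, taking the log2 output as it comes. This choice matters most for your budget.

With the facility's tables, roughly nine in ten significant exons in up-regulated genes will be called skipped, and about 95% in down-regulated genes will be called included. It looks like coordinated regulation in the tumors, but the processing creates it. Dropping dim probesets or demanding p < 0.001 will not cure it.

For each patient, calculate the splicing index as the exon's tumor-versus-normal log2 change minus the gene's, then test it across patients. Correlate the mean index with mean gene change over all exons. You want a value within about 0.1 of zero, whereas the facility's pipeline gives around -0.4 to -0.6. Also tally skipped and included calls within each gene direction, expecting splits between about 30:70 and 70:30.

Your list may shrink, and RMA has not been shown to get individual events right more often. Once both checks pass, spend the twenty assays on the most consistent RMA candidates.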